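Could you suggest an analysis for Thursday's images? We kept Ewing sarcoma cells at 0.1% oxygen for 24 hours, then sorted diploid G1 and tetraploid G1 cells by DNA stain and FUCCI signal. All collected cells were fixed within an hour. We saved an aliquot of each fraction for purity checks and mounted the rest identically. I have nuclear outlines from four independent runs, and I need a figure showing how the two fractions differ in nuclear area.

Divide each nuclear area by the median of the diploid fraction from the same run. That directly measures the difference you are asking about.

A separate, never-hypoxic baseline becomes essential when such fractions are grown on, because exposed diploids can acquire enlarged nuclei over several passages in normal oxygen. Yours were fixed within an hour of collection and had no opportunity to drift, so the ordinary sibling comparison holds.

1. Run the saved aliquots to confirm purity, gating out doublets.
2. Inspect the outlines, and remove merged or clipped nuclei by one rule for all slides. Base the final medians on the retained nuclei.
3. Take log2 of the normalized areas, and overlay the fractions using bins chosen from the pooled values.
4. For each run, calculate the tetraploid-to-diploid median ratio and the share of tetraploid nuclei beyond the diploid 95th percentile.
5. Display the four ratios as individual points beside the histograms.

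In the legend, describe the result as the size difference between hypoxia-exposed G1 fractions at the time of sorting.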